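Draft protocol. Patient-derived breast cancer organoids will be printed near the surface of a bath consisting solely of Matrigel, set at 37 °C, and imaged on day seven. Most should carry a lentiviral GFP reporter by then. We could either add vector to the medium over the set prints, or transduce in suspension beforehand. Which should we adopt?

Comments. Delivery through a printing bath can be hard to predict when the bath is a mixture, since it may behave unlike any ingredient. Matrigel combined 1:1 with 0.5 wt% alginate microgels, for example, permits nearly 90% of organoids to be labeled after setting.

That gain requires the microgels, and your bath has none. Pure Matrigel's familiar behavior therefore applies directly, and vector added on top would label almost nothing. Use the standard suspension route.

1. Release the organoids from their old matrix and dissociate them.
2. Transduce in suspension, then wash.
3. Allow recovery and select reporter-positive cells.
4. Print during the roughly two minutes when warming Matrigel is firm enough to hold the cells but not yet set, then finish setting and image as scheduled.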